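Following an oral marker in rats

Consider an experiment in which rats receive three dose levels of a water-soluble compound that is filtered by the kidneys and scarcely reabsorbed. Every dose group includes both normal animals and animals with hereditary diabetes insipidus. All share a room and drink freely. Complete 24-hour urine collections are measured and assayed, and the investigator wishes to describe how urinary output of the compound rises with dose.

The appropriate measure is the conventional one, the amount excreted per day. There are circumstances in which calculating it makes a dose relationship worse. Among similar, uniformly housed rats, day-long samples may differ so little in dilution that multiplying by volume mainly introduces collection error.

That condition does not hold in this experiment. Rats with diabetes insipidus cannot concentrate their urine normally and pass several times as much as their healthy neighbours. A given mass of marker is therefore dissolved in very different volumes within every dose group. An affected rat on a high dose could even show a lower concentration than a normal rat on a low one.

For each animal, calculate A = C × V. With C in micrograms per millilitre and V in millilitres per day, A is in micrograms per day. Divide by body weight if the doses were given per kilogram. Then regress this quantity on dose, identifying the two types of rat on the plot so that any remaining difference in excretion is visible.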